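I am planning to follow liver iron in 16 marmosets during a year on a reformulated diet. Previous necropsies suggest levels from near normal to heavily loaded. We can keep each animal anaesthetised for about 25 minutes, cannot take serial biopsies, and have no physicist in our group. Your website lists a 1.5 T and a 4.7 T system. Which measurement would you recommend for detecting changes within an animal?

I'd recommend R2* mapping at 1.5 T with a multi-echo gradient echo sequence. It takes only minutes, needs no reference tissue and can be analysed with standard software. At 4.7 T, signal from your heavily loaded livers would probably decay too quickly to measure.

Start with a wrist or small extremity coil, 1 mm pixels, 3 mm slices, a 20 degree flip angle and 8 to 12 echoes. Make the first echo and spacing as near 1 ms as possible, sacrificing resolution if necessary. Four to eight averages usually cope with free breathing, leaving time for positioning and warming.

Measure the same liver regions each visit, avoiding vessels and the lung edge, with a fit that allows for the noise floor. Scan at baseline and every three months. Repeat the baseline in four or five animals after repositioning, since an individual's change needs to exceed about 2.8 times the within-animal standard deviation to be convincing.

Pilot your most likely overloaded animal first. If T2* approaches 1 ms, you will need an ultrashort echo sequence or spin echo R2, which is slower. The 4.7 T is preferable only if all prove lightly loaded.

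Report changes in R2* itself, as human conversions to iron concentration are only approximate for marmosets, and assay liver from any necropsies as a cross-check.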